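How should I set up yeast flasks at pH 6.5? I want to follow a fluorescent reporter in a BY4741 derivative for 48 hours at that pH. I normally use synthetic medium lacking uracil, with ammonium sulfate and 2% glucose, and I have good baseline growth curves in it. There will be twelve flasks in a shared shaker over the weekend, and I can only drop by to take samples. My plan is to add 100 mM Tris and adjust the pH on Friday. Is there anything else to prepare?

Change the nitrogen source first. Ammonium consumption acidifies the medium, and Tris buffers poorly at 6.5. At 100 mM, it can slow your cells and still let them end up near pH 4. Strong citrate-phosphate holds pH, but at neutrality even about 35 mM produces a long lag.

Urea moves pH the other way. Used alone it can make your yeast much slower, but an equal-weight mixture with ammonium sulfate preserves growth and cancels much of the drift. A little buffer then suffices.

For one liter, do the following.

1. Dissolve 2.5 g ammonium sulfate and 2.5 g urea in about 800 mL water.
2. Add 20 g glucose, your uracil drop-out mix and 1.7 g yeast nitrogen base, using the kind without amino acids or ammonium sulfate.
3. Add 14.2 mL of 1 M disodium phosphate and 2.9 mL of 1 M citric acid.
4. Bring it nearly to volume and measure the pH, since these buffer amounts are interpolated. Correct it to 6.5 with either stock and top up.
5. Pass it through a sterilizing filter. Autoclaving would break down the urea.

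Before the real weekend, run the same flasks with this medium and your ordinary unbuffered one. Support for the recipe comes from few strains, so compare lag, growth rate and final density yourself. Read supernatant pH at 0, 24 and 48 hours, and repeat that check whenever you replace stocks.

You should finish around pH 6.0–6.2. If the lag grows, use less buffer. If pH sinks too far, try a slightly higher starting value or a larger urea share before adding buffer, although both adjustments are untested. If your reporter demands a narrower range, use active pH control, or try MES or Bis-Tris after checking their effects on growth.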